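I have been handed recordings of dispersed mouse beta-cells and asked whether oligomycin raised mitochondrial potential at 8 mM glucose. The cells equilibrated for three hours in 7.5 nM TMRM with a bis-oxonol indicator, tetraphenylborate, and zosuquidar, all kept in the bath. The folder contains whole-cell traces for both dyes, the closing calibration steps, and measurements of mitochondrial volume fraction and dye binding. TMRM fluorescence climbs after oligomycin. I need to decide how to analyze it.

I should put the whole-cell traces through the usual calibration. Oligomycin can fake hyperpolarization in quench-mode rhodamine 123 recordings, where the reading assumes constant mitochondrial brightness and the drug dims it. These cells had 7.5 nM TMRM, which does not quench, so that problem does not apply and I need no nuclear regions. I will fit the dye-redistribution model using the bis-oxonol data, volume fraction, and binding values, then compare millivolts before and after oligomycin. If the calibrated potential grows, I will report hyperpolarization.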